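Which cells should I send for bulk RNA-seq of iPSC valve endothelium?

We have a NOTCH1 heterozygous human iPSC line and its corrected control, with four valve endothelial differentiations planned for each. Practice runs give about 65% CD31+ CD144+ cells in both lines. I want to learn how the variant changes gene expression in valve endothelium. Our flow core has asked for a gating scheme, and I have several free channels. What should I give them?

Best answer: Ask for CD144+ LEPR+ CLDN5− cells, with CD144+ CLDN5+ cells in a second tube.

Even a valve protocol produces vascular endothelium, and your matching 65% figures could hide different amounts of it. A bulk measurement is roughly (1 − f)E + fV, where f is the vascular fraction and E and V are endocardial and vascular expression. If V is ten times E, an f of 0.2 gives 2.8E. Unequal mixtures could thus pass for gene regulation by NOTCH1.

LEPR is enriched in endocardium, valve included, while CLDN5 is vascular. Don't swap in NPR3, which valve endothelium lacks.

1. Obtain antibodies to extracellular epitopes and try them on unfixed cells. Include known vascular endothelium, since many CLDN5 antibodies bind the cytoplasmic tail and cannot stain intact cells.
2. Stain for viability, CD144, LEPR and CLDN5. You can drop CD31 after confirming that all CD144+ cells carry it.
3. Gate live singlets and then CD144+ events.
4. Display LEPR against CLDN5, placing each cutoff with its fluorescence-minus-one control.
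5. Collect both tubes, and record the vascular fraction for every differentiation. If LEPR is too dim to gate, take CD144+ CLDN5− cells and confirm LEPR enrichment afterwards.
6. Run qPCR before making libraries. Both tubes should express CDH5, and the first should have more LEPR and far less CLDN5. For independent evidence, look for ADGRG6, ART4 and TMEM108 enrichment in the first, and PDGFB, A2M and PREX2 in the second.
7. If the tubes look alike, seek other surface markers in human fetal single-cell data, examining valve, chamber and vascular clusters individually.

Try this on both lines first. The expression pattern is well supported, but the sort rests on one line and protocol, without transcriptome-wide proof of purity. It also keeps chamber endocardium, and the cells are fetal-like, so write "endocardial-enriched" until you have benchmarked them against primary valve cells.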